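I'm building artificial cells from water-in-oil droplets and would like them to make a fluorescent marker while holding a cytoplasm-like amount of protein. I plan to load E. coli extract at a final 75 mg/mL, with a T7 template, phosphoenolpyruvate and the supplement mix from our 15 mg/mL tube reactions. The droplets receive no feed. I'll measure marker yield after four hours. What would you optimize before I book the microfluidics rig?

Start with the nucleoside triphosphates (NTPs). Your droplets are tiny batch reactions, and the NTP optimum increases with extract concentration, so the borrowed mix could leave them dim whatever magnesium you choose. In tubes at 75 mg/mL, compare your present NTP level with twice and three times as much, going higher if output still improves. Then readjust magnesium. Don't optimize in dilute extract, where those doses can inhibit. You may win back much of your normal yield. This is not established for T7 templates or droplets, so confirm it by encapsulating both the original and the best mix.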